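A yeast geneticist would naturally assume that several healthy deletion clones prove a gene dispensable. Yet in a diploid, every clone may also have lost the differences between its two copies of a chromosome, possibly because only such cells survive the deletion. The survivors then misrepresent the intended mutant.

Gene editing in cultured human cells holds a related surprise. The edited fraction can shrink during passage, probably because edited cells received the heaviest dose of a toxic delivery reagent and are overtaken by their neighbours.

Both suggest that growing cells under a handicap enriches those that avoid it.

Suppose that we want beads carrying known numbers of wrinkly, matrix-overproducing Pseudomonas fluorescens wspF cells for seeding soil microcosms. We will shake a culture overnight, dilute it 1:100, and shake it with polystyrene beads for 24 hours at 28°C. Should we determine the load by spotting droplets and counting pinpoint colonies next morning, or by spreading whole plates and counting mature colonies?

The load is defined by a costly trait, but is prepared by growth, which rewards shedding costs.

| Case | Handicap | Likely beneficiaries |
|---|---|---|
| Yeast | Missing gene | Cells with a second change |
| Editing | Toxic reagent | Lightly dosed cells |
| Beads | Excess matrix | Smooth suppressor mutants |

Counting colonies before their form is clear would lump the types together, and the soil would receive fewer wrinkly cells than recorded. Unlike the yeast's hidden change, however, this one shows on a mature plate.

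Choose spread plates. Even this two-day preparation can give 20–40% smooth colonies, despite selection for attachment, which would inflate the stated wrinkly dose about 1.25- to 1.7-fold. That range is only a planning estimate, so measure your own in at least three independently started cultures. Disperse and plate both the inoculum and a bead harvest, count the two forms separately, and state the dose as wrinkly colony-forming units together with the smooth fraction.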